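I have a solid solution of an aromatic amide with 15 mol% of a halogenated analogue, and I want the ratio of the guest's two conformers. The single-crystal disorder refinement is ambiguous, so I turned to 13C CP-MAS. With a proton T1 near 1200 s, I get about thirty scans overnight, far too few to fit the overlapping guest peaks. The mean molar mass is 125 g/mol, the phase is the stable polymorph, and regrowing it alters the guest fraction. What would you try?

I would ball-mill it dry with 1.6 mol% anhydrous CuCl2, at 30 Hz for 30 minutes. Keeping the sample pure and handling it gently feels safer, but leaves you needing years for tens of thousands of scans. Paramagnetic copper needs no co-crystallization to work, and can lower such a T1 to about 1 s while preserving the polymorph.

The salt's mass is sample mass × (134.45/M) × x/(1 − x). With M = 125 and x = 0.016, use 3.5 mg per 200 mg.

Hold back some original powder and compare diffractograms before and after. Watch peak positions, which follow guest content, as well as new phases and amorphous background. Any change means milder milling of fresh material.

Remeasure T1 by saturation recovery, with logarithmic delays centred on 1 s and a few very long ones. The conditions are unoptimized and thinly tested, so if recovery stays slow, increase milling or copper and recheck structure and linewidths.

At a delay of 1.3 × T1, a 1 s T1 allows 36,000 scans in 13 hours. Deconvolute the guest peaks, then check the ratio independently, perhaps by low-temperature refinement of an undoped crystal, because milling might shift it.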